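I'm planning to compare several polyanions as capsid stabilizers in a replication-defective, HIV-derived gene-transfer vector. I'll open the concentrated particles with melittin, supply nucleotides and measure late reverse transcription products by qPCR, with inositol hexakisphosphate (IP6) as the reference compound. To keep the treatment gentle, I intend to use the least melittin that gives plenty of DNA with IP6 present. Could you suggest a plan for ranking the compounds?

Before ranking anything, establish that your particles need an added stabilizer. In purified HIV-1 particles treated with less than about 2.5 µg/mL melittin, late DNA can form without any added IP6. Your vector may well do the same. A dose chosen for gentleness and yield could then give you DNA with every candidate, including the useless ones.

1. Purify the vector, treat it with nuclease and protease, and use it at about 50 nM capsid protein. The reference doses apply to particles prepared that way.

2. Make a mix with final concentrations of 50 mM Tris (pH 7.5 at 37°C), 100 mM NaCl, 1.65 mM MgCl2 and 1 mg/mL bovine serum albumin. Add 1.124 mM ATP, 323 µM GTP, 173 µM UTP and 25 µM CTP, plus 5.2 µM dATP, 4.6 µM dGTP, 6 µM dCTP and 8 µM dTTP.

3. Set up 1, 2.5 and 10 µg/mL melittin. At every dose, give one reaction 40 µM IP6 and give its partner none. This pairing matters more than anything else in the plan.

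4. Add a reaction without melittin and another without dNTPs. The latter reveals background DNA, including carried-over plasmid.

5. Incubate for 16 hours at 37°C, then measure late products.

6. Look for a dose where withholding IP6 clearly lowers late DNA while the supplemented reaction stays strong. If the gap is small at low doses, turn first to 10 µg/mL. Purified, envelope-protein-deficient HIV-1 particles at 50 nM capsid protein reverse transcribe efficiently at that dose and do worse without IP6, and your pairs will tell you whether the vector follows suit.

Take the dose that passes into the comparison, and rank each polyanion by how far it raises late DNA above the reaction with no stabilizer.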